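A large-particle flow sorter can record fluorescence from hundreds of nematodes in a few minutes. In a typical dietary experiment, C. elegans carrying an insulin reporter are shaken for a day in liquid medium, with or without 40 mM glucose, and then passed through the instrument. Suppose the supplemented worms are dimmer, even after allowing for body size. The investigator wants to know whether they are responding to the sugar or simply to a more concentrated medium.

Divide each batch of worms among four flasks: added water (W), D-glucose (D), L-glucose (L) and sorbitol (S), with every solute at 40 mM. The sorbitol flask is essential. Although L-glucose is not metabolized, it retains the chemical reactivity of ordinary glucose and can reproduce a response to it. Equal dimming in the two glucose flasks therefore cannot establish an osmotic cause.

Calculate three differences between means, with confidence intervals based on independent cultures. If the effects add, they have these meanings:

- S − W estimates the response to osmolarity.
- L − S estimates the nonosmotic response common to both glucoses.
- D − L estimates the response requiring metabolism or stereospecific recognition.

Similar dimming with all three solutes suggests osmolarity. If sorbitol resembles water and each glucose is demonstrably dimmer than sorbitol, the evidence favors glucose acting without being metabolized.

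Repeat all four flasks with killed food, since live bacteria can consume D-glucose and sorbitol. Evidence for L-glucose activity covers few readouts, so examine L − S for each new reporter.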